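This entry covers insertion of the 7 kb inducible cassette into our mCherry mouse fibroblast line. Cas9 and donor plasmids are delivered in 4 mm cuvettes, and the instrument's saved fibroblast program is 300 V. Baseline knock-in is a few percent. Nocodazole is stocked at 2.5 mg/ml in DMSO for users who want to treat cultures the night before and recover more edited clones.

1. Prefer dosing in the cuvette. It may raise apparent knock-in about fourfold, whereas overnight treatment adds little. Combine two million untreated cells, 20 µg clean plasmid and 7 µl stock in Opti-MEM to 250 µl (70 µg/ml). Use the saved program, plate drug-free and refeed after 15–18 hours.
2. Run a matched DMSO control before scaling up, because the evidence covers one reporter line and other groups report mixed outcomes.
3. If you pretreat instead, use 0.7 µg/ml for 15 hours and lower the setting to 250 V, with two 10 ms square pulses 10 seconds apart. Arrested cells are fragile, and the saved program can kill most of them.
4. Check arrested cells at 225, 250 and 300 V, since tolerance varies. Calculate next-day survival as live pulsed cells divided by live, equally seeded, arrested, unpulsed cells. Adopt the voltage yielding the most live transfected cells.
5. Score after about ten days and sequence PCR products from both junctions, because neither lost fluorescence nor antibiotic resistance proves insertion.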